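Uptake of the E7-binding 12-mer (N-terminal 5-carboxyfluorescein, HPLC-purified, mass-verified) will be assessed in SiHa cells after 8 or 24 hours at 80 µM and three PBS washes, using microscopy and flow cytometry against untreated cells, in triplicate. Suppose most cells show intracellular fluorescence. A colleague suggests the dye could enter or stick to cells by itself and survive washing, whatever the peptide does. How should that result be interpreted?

Intracellular fluorescence in most cells will be read as uptake of the labelled peptide by SiHa cells. For the dye to explain it independently, there would have to be a substantial amount of free dye, and it would have to cross membranes or cling to cells. Neither is likely here. The label is attached through a stable amide bond, and HPLC purification should leave only traces unconjugated. At culture pH, 5-carboxyfluorescein carries two to three negative charges, crosses membranes poorly and rinses away readily, which is why it is used as a trapped marker in liposome leakage assays. The familiar fluorescein stains that load cells efficiently are diacetate esters, in which the charges are masked. Three PBS washes should remove free dye from the medium and cell surface.

We will report the percentage of positive cells and median fluorescence relative to untreated cells at 8 and 24 hours, across the triplicates. Microscopy will show where the label has gone, with puncta indicating endosomal uptake and diffuse signal suggesting cytosolic access.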